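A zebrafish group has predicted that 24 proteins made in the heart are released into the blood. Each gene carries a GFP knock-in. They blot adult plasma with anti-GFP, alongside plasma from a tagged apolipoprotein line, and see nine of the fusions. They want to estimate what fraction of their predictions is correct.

A genuine band requires two events. The protein must circulate, and its fusion must fold, be secreted, keep its tag and rise above background. Let p be the fraction that circulates and s the probability of detecting a circulating protein. Once untagged and intracellular GFP fish have excluded background and leakage, N candidates should give about D = N × p × s detections.

Thus D/N estimates p × s. Reading 9/24 as p assumes that s = 1, which one bright control cannot establish.

To isolate s, use proteins for which p = 1. Blot at least five established plasma proteins identically, with comparable knock-ins spanning the candidates' abundance, size and processing. If k of n appear, counting every blank in n, then s ≈ k/n, the false-negative rate is 1 − s, and p ≈ D/(N × s), capped at one.

Half or more may be missed, so the correction could be twofold or greater, although small panels make it rough. Transcript abundance cannot stand in for s, because it does not measure folding or tag loss. Each blank candidate remains unresolved.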